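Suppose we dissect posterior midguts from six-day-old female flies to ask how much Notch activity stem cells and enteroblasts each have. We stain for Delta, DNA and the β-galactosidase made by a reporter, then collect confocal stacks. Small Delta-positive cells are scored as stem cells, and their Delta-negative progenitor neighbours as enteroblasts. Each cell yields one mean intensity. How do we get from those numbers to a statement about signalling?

Use E(spl)mβ-lacZ, and confirm that Notch RNAi abolishes its weak stem cell signal. The reason follows from what contributes to a cell's brightness:

Measured intensity = background + spillover + reporter product + noise.

Only the product term reflects that cell's transcription. With the usual Su(H)GBE-lacZ, it is large in enteroblasts but undetectable in stem cells, despite their low Notch activity. Longer exposure raises staining background too, so it is unlikely to help. With mβ, the term generally becomes detectable in stem cells while remaining much larger in enteroblasts.

We can now isolate it. Eroding each three-dimensional mask reduces spillover, and reporter-free flies supply the background:

Corrected intensity = cell mean − median of matching reporter-free cells.

If Notch drives the remainder, adult-restricted knockdown should push it towards zero, compared with controls at the same temperature and reporter dosage. However, knockdown also removes bright enteroblasts and their spillover. Normal stem cells without bright neighbours must therefore show signal as well.

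Nothing here establishes linearity, and stable β-galactosidase accumulates. Plot continuous distributions and interpret their difference qualitatively.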